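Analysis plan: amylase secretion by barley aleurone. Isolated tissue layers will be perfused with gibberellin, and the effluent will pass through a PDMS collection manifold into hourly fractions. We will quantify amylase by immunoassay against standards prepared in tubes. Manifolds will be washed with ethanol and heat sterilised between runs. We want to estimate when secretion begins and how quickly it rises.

Wall adsorption could delay the apparent onset, so only fractions from blocked manifolds will be analysed. Under fume extraction, we will briefly flush each empty manifold with 0.5 wt% Lipidure-CM5206 (MPC polymer) in ethanol/chloroform, 1:9 by volume, then dry it until its weight stabilises. Ethanol alone is unsuitable because the resulting walls may bind as much protein as uncoated ones. Swelling by chloroform probably embeds the polymer, explaining why blocking outlasts ethanol and heat. Because the evidence covers only albumin, we will first measure outlet recovery of a dilute amylase standard.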